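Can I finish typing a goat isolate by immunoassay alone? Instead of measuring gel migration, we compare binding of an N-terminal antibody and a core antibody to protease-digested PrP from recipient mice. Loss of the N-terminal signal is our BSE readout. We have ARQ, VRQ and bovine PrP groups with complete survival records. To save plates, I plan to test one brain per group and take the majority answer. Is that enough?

No. Your antibody ratio reports essentially the same cleavage difference as a gel: the 21K form retains the N-terminal epitope and the 19K form largely loses it. It therefore inherits the same dependence on the host.

Authentic goat BSE can produce 21K in some ARQ mice, and those brains will look like scrapie on your plate. Another ARQ line may give nothing but 19K, so identical PrP does not let you borrow its expectations. Meanwhile, scrapie frequently gives 19K in VRQ and bovine PrP mice, which could swing your vote to BSE.

Your survival records offer the stronger evidence. Use them this way.

1. Make sure all three groups received the same homogenate, and obtain BSE and scrapie reference results for each exact line.
2. Test all positive brains individually. Blot them as well, since an intermediate ratio is ambiguous, and tally 19K, 21K and mixed patterns. Any 19K needs the remaining checks.
3. Divide positive animals by evaluable animals in each line. Negatives lost before day 100 are not evaluable.
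4. Average the survival of the positives. Assign 1.00 for under 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599, or 0.17 for 600 and over. Multiply by the fraction from step 3.
5. Compare the three products. Suspect BSE when the VRQ value is below both the others.
6. Examine glycoforms in the bovine PrP mice, which your ratio cannot show. BSE is predominantly diglycosylated, while 19K arising from scrapie is far less so. RIII mice, if available, should give 19K with BSE and 21K with scrapie.
7. Rule out BSE only if transmission and blots agree on scrapie. If they disagree, or no line was infected efficiently, report the test as inconclusive.

This approach has a narrow basis of one BSE isolate and small groups, so confirm that it separates your own references. Be wary of low-titre samples, and do not assume it detects BSE mixed with scrapie.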